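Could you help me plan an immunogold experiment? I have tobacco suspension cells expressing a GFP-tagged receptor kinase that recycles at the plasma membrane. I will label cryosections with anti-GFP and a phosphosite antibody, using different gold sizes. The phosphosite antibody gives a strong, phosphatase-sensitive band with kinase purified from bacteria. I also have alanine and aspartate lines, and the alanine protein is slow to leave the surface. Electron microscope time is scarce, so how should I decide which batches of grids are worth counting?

Do not select batches by phosphosite gold on untreated wild-type membranes. Anti-GFP detects total receptor, while the phosphorylated form may be a short-lived internal pool. Your recombinant band cannot settle this, because kinases can emerge from bacteria already phosphorylated.

1. Run wild-type, phosphatase-treated, alanine and aspartate proteins on one blot. If aspartate is recognized while the dephosphorylated and alanine forms are weak or blank, try that line as your labeling positive. Phosphatases cannot erase its epitope, so it may label where wild type does not. It demonstrates detection only, and many antibodies ignore mimics.

2. Plan to search inside the cell. Slow departure of the alanine protein suggests that phosphorylation accompanies internalization.

3. Fix wild type with and without a trapping treatment. Brefeldin A at 10 µM for 30 minutes is a starting point, but first check by GFP fluorescence that your receptor accumulates internally.

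4. Treat the negatives identically. Include the alanine line and, if obtainable, a knockout also lacking relatives that share the epitope. Native relatives may contribute gold in the alanine line.

5. Count both particle sizes per membrane length at the surface and per area in internal compartments. Record whether phosphosite gold concentrates in GFP-positive structures.

6. Compare mimic and wild-type surfaces. Gold on the mimic argues against poor antibody access as the reason for bare wild-type membranes.

7. Set cutoffs from these controls across independent preparations.

Once this pattern is established, count batches where mimic labeling follows GFP, treated wild type gains internal labeling with GFP, and treated negatives show no comparable gain. Discard batches where established positives fail or negatives resemble them.

The evidence for this approach comes from fluorescence staining with one antibody and overexpressed protein, so pilot it on a few grids. Epitopes can be masked and treatment could induce phosphorylation, so internal gold alone will not prove that phosphorylation drives departure.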